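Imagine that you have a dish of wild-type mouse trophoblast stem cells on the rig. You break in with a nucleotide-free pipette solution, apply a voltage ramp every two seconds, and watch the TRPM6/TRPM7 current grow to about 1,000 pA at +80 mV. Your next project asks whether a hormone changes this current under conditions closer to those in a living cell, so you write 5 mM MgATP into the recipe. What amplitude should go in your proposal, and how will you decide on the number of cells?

That large current arises because your pipette washes the cell's own inhibitors, free Mg2+ and MgATP, away from the channels. Put MgATP back and you restore one of them. You may have read that TRPM6/TRPM7 heteromers are insensitive to it, and so be tempted to write down 1,000 pA. But that describes overexpressed channels. In these cells, TRPM6 only moves the IC50 from about 1.5 to about 3.2 millimolar. Perhaps native cells mix homomers with heteromers, but the explanation is unsettled.

So first, predict from the native curve: I = I0 / (1 + ([MgATP]/3.2)^1.8), with I0 your nucleotide-free amplitude and the concentration in millimolar. Assuming complete block at saturation, you keep about 900 pA at one millimolar, 700 at two, 500 at three and just 300 at five. Your first guess was threefold too high.

Second, choose for your purpose. Mimicking cytosol means roughly two to seven millimolar, and you accept the smaller current. To study relief from inhibition, sit near the IC50. Merely to supply kinases, start at one or two and verify signalling with a positive control.

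Third, match free Mg2+ between solutions. It inhibits separately, with an IC50 around 0.6 to 0.7 millimolar, and matching it won't remove the MgATP effect.

Fourth, alternate nucleotide-free and candidate pipettes in a pilot. Read +80 millivolts at around 400 seconds, since external divalents keep inward current tiny. If the ratio disagrees with your prediction, titrate and fit your own curve.

Fifth, calculate cell numbers from the amplitude and variance in the final solution, where leak and noise take a bigger share.

Finally, confirm outward rectification and suppression by high internal Mg2+. Don't read inhibition by MgATP as evidence that TRPM6 is missing. And remember that these constants come from one cell type, so elsewhere they are only starting estimates.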